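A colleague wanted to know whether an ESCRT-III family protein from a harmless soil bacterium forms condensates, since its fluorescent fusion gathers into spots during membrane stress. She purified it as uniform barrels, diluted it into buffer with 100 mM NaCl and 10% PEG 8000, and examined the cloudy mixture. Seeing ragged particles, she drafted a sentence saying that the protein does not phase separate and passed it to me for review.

The sentence goes beyond the experiment, which tested only barrels. Assembly can fold and occupy the flexible segments that free subunits use to condense, and PEG then pushes whole barrels into clumps. The essential correction is to take the barrels apart before crowding and keep them apart throughout.

She should begin with a urea series, measuring size by light scattering and secondary structure by circular dichroism. Some helicity will go as the barrels dissociate, but the core must survive. She should use the lowest concentration that suffices, because urea also weakens condensation. If the core unfolds first, or assembly itself drives condensation, this route is unsuitable.

If 3 M proves right, she can premix 64 µM protein in 4 M urea, then add an equal volume of 2 M urea, 200 mM NaCl and 20% (w/v) PEG 8000, both in 20 mM HEPES at pH 7.6. For any premix fraction f, the second solution needs (final urea − f × premix urea)/(1 − f). These amounts come from one protein, so her titration takes precedence.

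At room temperature, she should read turbidity at 350 nm after five minutes and image by differential interference contrast after fifteen. The images decide, since barrels, clumps and droplets all scatter light. The comparison needs protein in buffer, in urea, in PEG with salt, and in PEG with salt and urea.

I would also ask for an assembly-defective mutant. If it forms droplets without urea, she can credit disassembly rather than denaturation. It is also the better material for mapping protein and salt concentrations, which urea would probably bias against condensation.

Before calling anything liquid, she needs to test fusion, wetting or photobleaching recovery. Even then, she will have shown a capacity to condense, and the nature of the cellular spots will remain open.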